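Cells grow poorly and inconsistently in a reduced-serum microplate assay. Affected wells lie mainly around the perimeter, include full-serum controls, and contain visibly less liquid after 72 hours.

This is an evaporation edge effect. Water loss concentrates salts in the outer wells, which explains why even full-serum controls suffer.

- Fill the perimeter with sterile PBS (200 µL per well in a 96-well plate) and use only the inner wells, with 150 to 200 µL of medium.
- Top up the incubator water pan and keep plates away from the door and fan.
- If you need every well, use plates with a fillable moat or a loosely covered humidified box.

To check the fix, incubate a medium-only plate for 72 hours and compare outer and central assay well volumes, aiming for less than about 5% loss. Randomise treatment positions when you repeat the assay, and judge the reduced-serum condition once the full-serum controls grow evenly.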